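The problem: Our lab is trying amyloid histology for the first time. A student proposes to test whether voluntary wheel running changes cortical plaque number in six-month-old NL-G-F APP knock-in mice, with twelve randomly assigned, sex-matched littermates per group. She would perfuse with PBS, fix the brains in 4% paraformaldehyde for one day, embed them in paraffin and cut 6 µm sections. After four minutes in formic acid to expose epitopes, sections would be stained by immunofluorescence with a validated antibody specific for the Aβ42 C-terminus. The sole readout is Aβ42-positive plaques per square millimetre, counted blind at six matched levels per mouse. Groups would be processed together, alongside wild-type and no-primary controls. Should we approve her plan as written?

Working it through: The main thing to ask is whether runners could show a different count without having different plaques. One route would be an antibody that sees this model's peptide poorly. I know that NL-G-F mice carry the Arctic substitution in the middle of Aβ, which can weaken binding by antibodies directed there. Her antibody recognizes the C-terminus, however, and the Iberian mutation changes where the precursor is cut, favouring Aβ42 while leaving that epitope intact. End specificity also makes it unlikely that she would count full-length APP as plaque.

Could processing create a difference? Paraffin embedding and fixation can mask aggregated Aβ, but one day of fixation followed by a few minutes of formic acid is a conventional combination. Any remaining variation in retrieval should fall on both groups, since they are processed together. Autofluorescence or secondary antibody binding could imitate deposits, but perfusion removes most blood, and the wild-type and no-primary sections would expose what remains.

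A misleading null result could come from having too few plaques or a confluent sheet of them. From what I know of this line, cortical deposition starts at around two months and is substantial by six, with individual deposits still countable. Twelve mice per group could miss a subtle effect, but that is a reasonable size for detecting a fairly large one, and six matched levels will steady each animal's value.

The closest alternative explanation is geometric. Larger plaques appear in more thin sections, so a change in size can shift the number of profiles per square millimetre. That limits how far one could infer the birth of new plaques, but her stated readout is the ordinary measure of plaque density, and a difference would still be a real effect on amyloid pathology. Random assignment and blind counting deal with the obvious sources of bias in that comparison.

None of these possibilities gives me a reason to alter the experiment, and I am confident that the staining suits the model. Yes, approve her plan as written.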